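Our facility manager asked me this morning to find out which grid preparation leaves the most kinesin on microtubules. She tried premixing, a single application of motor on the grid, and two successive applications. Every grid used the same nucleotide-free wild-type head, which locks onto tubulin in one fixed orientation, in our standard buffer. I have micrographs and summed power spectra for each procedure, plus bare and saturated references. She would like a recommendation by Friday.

The quick route is to compare the 80 Å layer lines. Before taking it, I should ask whether anything besides the number of heads could change their strength.

That would happen if a mutation or a different nucleotide loosened the bound heads. A crowded but mobile coat gives a feeble line, and I would then need motor density from real-space averages, with a pelleting assay behind it. These grids, though, all carry one head in one state, locked in a fixed orientation. The loading procedure changes how many sites get filled, so a weaker line really does mean fewer motors.

I'll use the spectra, then. I'll leave out broken filaments, take equal numbers of segments with similar defocus and the same protofilament number, and subtract the local background from each line. The two references will show me the floor and ceiling. Intensity goes roughly as occupancy squared, so a quarter of the saturated signal means about half coverage. After resampling micrographs for error bars, I'll recommend the procedure with the strongest line.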